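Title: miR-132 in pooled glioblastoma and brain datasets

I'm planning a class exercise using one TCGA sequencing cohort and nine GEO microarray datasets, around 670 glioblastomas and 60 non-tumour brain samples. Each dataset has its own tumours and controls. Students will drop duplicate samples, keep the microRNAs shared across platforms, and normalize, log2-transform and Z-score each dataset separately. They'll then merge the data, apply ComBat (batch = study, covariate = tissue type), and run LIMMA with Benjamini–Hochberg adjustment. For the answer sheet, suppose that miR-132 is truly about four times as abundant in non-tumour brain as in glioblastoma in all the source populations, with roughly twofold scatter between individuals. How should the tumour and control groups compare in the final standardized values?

A fourfold difference is 2 log2 units, and twofold scatter corresponds to a within-group standard deviation of roughly 1. Z-scoring each microRNA divides by its total standard deviation, which includes the group difference. With controls making up about 8% of samples, that is roughly the square root of (1 + 4 × 0.08 × 0.92), or 1.14, leaving a separation of about 1.75.

Unequal group proportions could distort the merge, because each study is centred on its own mixture. Even a half-control study, however, has a total standard deviation of only about 1.41 and retains a separation of about 1.4. Erasing the contrast would require study and tissue type to be almost completely confounded. Here every study contains both groups, and ComBat's tissue covariate allows it to correct the offsets while preserving the difference.

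Microarray compression and background could also weaken the signal. Proportional compression largely cancels on Z-scoring, and miR-132 is abundant enough in brain that both groups are unlikely to sit at the detection floor. Added technical noise should reduce the separation only modestly.

The answer sheet should show miR-132 clearly lower in glioblastoma, by roughly 1.5 to 1.8 standardized units. Tumours should average slightly below zero, around −0.1 to −0.2, and controls around +1.4 to +1.6, with some individual overlap. The standard error of the difference is roughly 0.12, so it should comfortably survive Benjamini–Hochberg adjustment. LIMMA's “logFC” column will be in standardized units and should not be converted back into a fold change.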